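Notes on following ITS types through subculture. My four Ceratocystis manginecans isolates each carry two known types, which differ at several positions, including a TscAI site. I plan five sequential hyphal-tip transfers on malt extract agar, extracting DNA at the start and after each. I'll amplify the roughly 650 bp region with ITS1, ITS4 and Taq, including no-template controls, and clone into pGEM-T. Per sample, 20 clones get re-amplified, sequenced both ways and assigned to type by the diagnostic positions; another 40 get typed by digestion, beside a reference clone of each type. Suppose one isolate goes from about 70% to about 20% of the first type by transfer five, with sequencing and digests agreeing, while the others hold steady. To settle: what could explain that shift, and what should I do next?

My first thought is whether Taq errors, preserved by cloning, could mimic a change of type. At roughly one error per clone or fewer, scattered over 650 bp, I should expect stray variants. But I am scoring two known types at several positions, and errors would rarely hit even the TscAI site. Converting half the clones that way is implausible. Chimeras could blur some assignments, but would show up as mixed diagnostic positions.

Next I wonder whether amplification or cloning favours one type. Sequencing and digestion share the same library, so their agreement cannot exclude this, and the reference clones only check the typing. However, a constant preference cancels when I compare the odds of the two types over time. Going from 70% to 20% is about a ninefold change in odds, so the bias itself would have to change that much in one isolate. With the same primers, medium and procedure, that is unlikely unless one extract supplied very few templates or was contaminated. The steady isolates argue against general drift in the method, and the shift far exceeds the sampling error of roughly six percentage points for 60 clones.

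I also have to consider what a hyphal tip carries. It samples few nuclei, so if the starting culture contained nuclei or strains with different ITS proportions, transfers could sort them without altering any rDNA array. That could readily produce a shift this large.

I would read this as a real change in the proportions of the ITS types, caused either by unequal recombination or gene conversion within the rDNA, or by the sorting of nuclei that already differed. I would check the intermediate transfers for its timing and confirm it in fresh extracts by type-specific qPCR or digital PCR. Then I would compare microsatellites in the early and late cultures to check identity, and repeat the transfers in parallel lines from single conidia. A shift arising within a line founded by one nucleus would support change in the array itself.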